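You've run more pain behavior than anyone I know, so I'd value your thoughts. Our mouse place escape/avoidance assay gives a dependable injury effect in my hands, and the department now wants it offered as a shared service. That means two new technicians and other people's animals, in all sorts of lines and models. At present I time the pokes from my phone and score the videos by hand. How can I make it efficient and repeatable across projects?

I'd automate the timing and scoring, keep the poking manual, and have both technicians reproduce your injury effect before taking bookings. Your technique is the hardest part to transfer, so film yourself and write down the settings that already work.

- Fix the rig. Use a mounted camera, measured lux on both sides and infrared illumination, with an infrared-transmitting dark compartment so tracking works throughout.
- Replace the phone with an earpiece cue tied to the recording, typically every 15 seconds for 30 minutes. Specify the filament, paw site and what to do when a mouse rears or straddles the boundary.
- Track with ezTrack if money is tight, or ANY-maze or EthoVision if you want support. Validate against about 20 hand-scored videos covering different coat colors, then export time in the light, crossings and distance in five-minute bins.
- Qualify each technician on a blinded injured versus sham cohort of your usual size. Balance groups across testers thereafter.
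- Standardize intake. Record line, sex, model, injured side and housing, and require a week of acclimation after transfer. Ask about vision and motor problems, since albino, retinally degenerate or inactive lines can behave very differently.
- Pilot each new line or model with six to eight injured mice per sex and as many shams, including an unstimulated baseline. Check that injured mice of each sex shift toward the light from first bin to last, since females may fail under settings that work in males while session totals look alike. Adjust light, force or prior training there, then lock them for the study.

Every project should have its own controls, a predefined endpoint and exclusions, and a nonsedating reference analgesic if it tests drugs. Pool sexes only when injured controls of both show similar avoidance. If one shows none, a drug has nothing to reduce, so report that sex as inconclusive. Chart control results by tester and date to catch drift, and budget about eight mice per rig per day.

Be ready to redirect some requests. The standard assay needs an unaffected paw, so bilateral models such as chemotherapy or diabetic neuropathy are better served by mechanical conflict avoidance or conditioned place preference. Start with one friendly lab using a familiar model before opening to everyone.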